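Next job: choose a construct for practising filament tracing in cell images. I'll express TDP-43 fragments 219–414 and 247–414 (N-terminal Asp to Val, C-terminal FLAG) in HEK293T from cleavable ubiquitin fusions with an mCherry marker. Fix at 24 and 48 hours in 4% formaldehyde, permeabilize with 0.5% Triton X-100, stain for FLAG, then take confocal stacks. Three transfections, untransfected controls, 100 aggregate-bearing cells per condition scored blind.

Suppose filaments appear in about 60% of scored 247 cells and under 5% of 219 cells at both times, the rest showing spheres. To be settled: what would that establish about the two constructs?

With 100 cells scored, 60% carries a sampling uncertainty of roughly ten percentage points, and a count below 5% has an upper limit near 10%. The gap is far larger than either. Ubiquitin cleavage takes minutes or less, against 24 to 48 hours of expression, so uncleaved fusion should contribute little.

The N-terminal valine could influence assembly, both directly and by slowing degradation so that more fragment accumulates. However, both constructs carry it, and even a large departure from the natural fragments would leave the filaments equally useful for tracing practice.

Resolution also limits the description. Confocal imaging resolves roughly 0.25 µm laterally, whereas individual protein fibrils are roughly 10 nm wide. Visible filaments may therefore be bundles, and spheres could contain packed fibrils. Micrometre-long threads and round bodies are still easily distinguished.

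The result would establish that, among aggregate-bearing HEK293T cells under these conditions, the valine 247–414 construct commonly forms visible filaments, while 219–414 forms almost exclusively spheres, at both times. It would not establish overall aggregation frequency or the behaviour of the natural fragments. The 247–414 construct is the one to choose, at whichever time gives better separated filaments, with 219–414 as a useful negative example.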